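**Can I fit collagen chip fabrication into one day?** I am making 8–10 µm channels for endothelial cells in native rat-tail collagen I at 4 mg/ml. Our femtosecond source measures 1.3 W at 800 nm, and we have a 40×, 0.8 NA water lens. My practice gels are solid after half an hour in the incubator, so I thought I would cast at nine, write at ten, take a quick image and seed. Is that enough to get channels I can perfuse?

**Best answer:** Split it over two days, with the solid gel kept hydrated for around 24 hours before it sees the laser. At ten o'clock your collagen will let a cavitation bubble expand, but the channel is likely to shut when the bubble goes. Your quick image could still look excellent, because gas sometimes props the space open for two hours.

On day one, coat the chip with aminosilane followed by glutaraldehyde to prevent detachment, then cast and set the gel. Make a spare too.

On day two, use the spare to find a dose that opens lumens at each intended depth. At constant power, halving scan speed doubles the dose. Write the real chip and wait out the bubbles. Then take confocal reflectance cross-sections and run 0.5 µm fluorescent beads through. Seed last, or the cells will spoil the bead test.

One day is a working recommendation with thin, qualitative backing. If turnaround matters, try the same channels after several different waits and keep the shortest that dependably leaves them perfusable.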